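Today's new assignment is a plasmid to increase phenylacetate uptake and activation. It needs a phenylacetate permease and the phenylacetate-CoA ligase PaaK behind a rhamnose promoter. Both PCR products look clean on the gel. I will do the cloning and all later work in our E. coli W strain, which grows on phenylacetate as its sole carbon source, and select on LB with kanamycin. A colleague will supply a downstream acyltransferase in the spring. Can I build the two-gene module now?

Pairing a transporter with a CoA ligase can block cloning when the thioester has nowhere to go. Promoter leak and traces of acid in LB are then thought to tie up CoA, and a consuming enzyme belongs on the plasmid. Our strain grows on phenylacetate, however, and that route runs through phenylacetyl-CoA. It already consumes this thioester and recovers the CoA, so I have no reason to wait for the acyltransferase. I will assemble the two genes, plate on LB and sequence a few colonies as usual.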